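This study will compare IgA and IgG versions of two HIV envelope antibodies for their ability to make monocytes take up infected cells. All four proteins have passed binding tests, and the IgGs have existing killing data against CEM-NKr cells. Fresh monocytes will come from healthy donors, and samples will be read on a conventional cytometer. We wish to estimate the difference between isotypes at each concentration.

**Eligible targets.** The main analysis will use activated primary CD4+ T cells, three to four days after infection, with 10–40% of viable cells p24-positive. Keeping CEM-NKr would match our killing data, but engulfment demands that the monocyte surround its target. The line exceeds monocytes in size and may give no signal with either isotype, concealing a true difference.

**Measurement.** Each well will receive 30,000 targets and antibody at 0.05–1 µg/mL for 30 minutes at 37°C, followed by 90,000 labeled monocytes for three hours. Monocytes must express CD89 to respond to IgA. Surface CD3 staining will flag attached targets, and antibody-free wells will define the intracellular p24 gate.

**Endpoint.** From each percentage of p24-positive monocytes, we will subtract the percentage for the corresponding irrelevant isotype. Corrected IgA and IgG values will be compared within donor and dose.

**Assumption check.** Reports on target suitability conflict, and size has not been isolated as the cause. The operator will first titrate one antibody pair on both target types. Negatives from CEM-NKr will be considered uninterpretable unless the line demonstrably supports uptake.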